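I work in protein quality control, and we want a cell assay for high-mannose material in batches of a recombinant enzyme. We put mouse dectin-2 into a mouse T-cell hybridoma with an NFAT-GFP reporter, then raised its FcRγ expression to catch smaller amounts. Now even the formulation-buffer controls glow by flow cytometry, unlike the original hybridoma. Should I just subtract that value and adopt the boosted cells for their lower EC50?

First find out whether your blank is responding to the culture's own glycans, the likeliest cause after boosting FcRγ, though unproven in your host. Give parallel cultures 25 mM mannose as competitor, 25 mM galactose as control, or neither. GFP fades slowly, so wait 48 hours before a 16-hour buffer incubation. A drop unique to mannose supports recognition if an unrelated stimulus still works normally.

Subtraction cannot remove the cell-to-cell spread that may make brighter, more sensitive cells less informative. Compare both versions on mutual information between dose and GFP, maximized over dose frequencies.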